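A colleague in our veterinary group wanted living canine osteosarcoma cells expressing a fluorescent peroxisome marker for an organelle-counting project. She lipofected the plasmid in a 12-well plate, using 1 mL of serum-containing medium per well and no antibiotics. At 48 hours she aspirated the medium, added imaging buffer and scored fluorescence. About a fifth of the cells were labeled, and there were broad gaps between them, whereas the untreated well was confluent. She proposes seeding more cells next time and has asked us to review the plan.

Heavier seeding may fill the gaps, but it leaves their likely cause untouched. Lipid–DNA complexes can drive a large share of a sensitive culture into apoptosis, and nothing in her medium directly inhibits the caspases responsible. Aspiration would have removed most of the evidence before she looked.

The most useful change to try is pretreatment with the pan-caspase inhibitor Q-VD-OPh, continued throughout transfection. Where apoptosis dominates the loss, this can markedly improve both cell survival and the proportion labeled.

She should dissolve the compound to 50 mM in DMSO. The volume to add is the desired concentration multiplied by the well volume and divided by the stock concentration, so 100 µM in 1 mL requires 2 µL. It goes into complete medium 20 minutes ahead of the complexes and stays until imaging at 48 hours. Medium replaced in the meantime must contain the same dose. For a later session, she can remove it with two washes at the 48-hour mark.

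A benefit in dog cells has not been established, so she should first compare treated and DMSO-matched transfections in triplicate, with untransfected cells alongside. Including 10 and 30 µM will show whether less inhibitor does the whole job.

For this check, she must collect the floating cells together with the adherent ones and measure both dye exclusion and marker fluorescence. Multiplying the total count by the viable proportion, then by the labeled proportion of viable cells, gives her usable yield. Less PARP cleavage or fewer cells with sub-G1 DNA would confirm that apoptosis was suppressed. She should expect little help if the death does not require caspases.

Finally, she should compare peroxisome counts with those in immunostained, untransfected cells, since rescue does not guarantee freedom from stress. The treatment would be unsuitable if her project turned to organelle changes during apoptosis.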